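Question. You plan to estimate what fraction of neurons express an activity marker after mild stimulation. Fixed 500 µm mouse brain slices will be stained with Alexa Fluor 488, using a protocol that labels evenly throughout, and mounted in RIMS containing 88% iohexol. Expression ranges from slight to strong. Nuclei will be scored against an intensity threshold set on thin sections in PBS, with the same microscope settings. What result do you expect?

Model answer. Poor antibody penetration is the usual fear with thick slices, but this protocol labels the whole depth. More telling is that the samples, unlike the reference sections, are steeped in a highly concentrated auxiliary substance.

When such a substance outnumbers the working molecules enormously, even slight interactions can add up to a large effect. For instance, the acetate in vesicle-budding buffers can occupy a pocket that a coat protein uses to pick up cargo, and so possibly lowers the very capture being measured.

Here the auxiliary substance is iohexol, supplied for refractive index matching, and the working molecule is the dye. Nothing implies a similar binding mechanism, and the cause is unknown, but iohexol does dim xanthenes such as Alexa Fluor 488. Modestly labelled nuclei will drop below threshold, so the fraction will read low and the stimulus will seem to recruit fewer neurons than it does.

Because the dimming increases with iohexol concentration, I would use less and make up the index with other solutes. OPTIClear reaches 1.47–1.48 with 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (w/v, pH 7–8). I would incubate slices in at least three volumes for six hours at 37 °C, mount in that solution and image promptly. Since it is still dimmer than PBS, I would also set the threshold on controls in OPTIClear, with matched immersion times.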